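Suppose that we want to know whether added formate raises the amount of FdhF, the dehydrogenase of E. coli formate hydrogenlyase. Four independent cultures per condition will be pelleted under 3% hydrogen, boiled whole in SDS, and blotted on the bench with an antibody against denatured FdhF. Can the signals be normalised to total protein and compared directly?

Oxygen damage during blotting is no concern, because the antibody needs no intact cofactor.

Handling a loosely attached subunit recalls a broader hazard, in which weak partners disappear during isolation. Antibody fragments possibly escape detection this way when their complexes with influenza protein are purified. Formate hydrogenlyase purified under hydrogen loses nearly all its FdhF despite remaining active, which is why its FdhF contacts are studied in air.

Such loss requires a step that separates released protein from the material being kept. Here the cells stay intact until they are boiled, and the whole lysate is sampled. Bound and free FdhF enter the same lane. Harvest in the chamber as planned, load within the blot's linear range, normalise each lane to total protein, and compare conditions with each culture as one replicate.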